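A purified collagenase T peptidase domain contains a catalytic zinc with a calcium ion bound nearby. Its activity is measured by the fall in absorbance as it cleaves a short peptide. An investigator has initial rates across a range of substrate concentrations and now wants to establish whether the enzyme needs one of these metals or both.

Begin with v = f·kcat[E][S]/(Km + [S]), where f is the functional fraction. Removing metals lowers f, and hence Vmax, with little effect on Km. Damage does the same. Showing a metal requirement therefore depends on raising f again.

That condition selects the chelator. Although 1,10-phenanthroline spares calcium, its overnight effect on this domain is not reversed by either metal or their combination. EDTA's effect is reversed by the combination.

Treat with 10 mM EDTA overnight at 4 °C, in parallel with a mock. Desalt both, then incubate for 30 minutes with no addition, 10 µM ZnCl₂, 10 mM CaCl₂ or both. Fit rates over about 0.03 to 3.5 mM FALGPA and calculate

relative f = Vmax(sample)/Vmax(mock with both metals).

An unsupplemented denominator can double the apparent recovery.

Stripping leaves f well above zero, so anticipate a rise of about fourfold. For the lowest baseline, assay a separate stripped portion in 1 mM EDTA. Agreement between laboratories is incomplete, so test reversibility by taking a little protein through these steps with each chelator.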